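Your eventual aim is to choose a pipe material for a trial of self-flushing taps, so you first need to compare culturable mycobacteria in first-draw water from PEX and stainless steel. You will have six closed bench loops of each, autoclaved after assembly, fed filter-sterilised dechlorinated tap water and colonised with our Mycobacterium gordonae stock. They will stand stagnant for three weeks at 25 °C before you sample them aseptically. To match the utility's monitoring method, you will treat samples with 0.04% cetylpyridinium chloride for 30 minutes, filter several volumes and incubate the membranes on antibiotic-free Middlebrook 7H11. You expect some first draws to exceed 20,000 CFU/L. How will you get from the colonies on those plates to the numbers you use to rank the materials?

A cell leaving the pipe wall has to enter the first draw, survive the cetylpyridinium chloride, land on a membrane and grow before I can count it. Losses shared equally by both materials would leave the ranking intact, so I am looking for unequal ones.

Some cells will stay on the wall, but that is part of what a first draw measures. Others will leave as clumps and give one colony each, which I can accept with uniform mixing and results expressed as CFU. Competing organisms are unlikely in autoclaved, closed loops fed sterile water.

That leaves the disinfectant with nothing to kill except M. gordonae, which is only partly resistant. Some cells will be lost, but is there a concrete reason to expect that loss to reorder the materials? Every loop has the same strain, feed water, temperature and stagnation time, and every sample gets the same exposure. Nothing stated points to an unequal loss, and what survives this treatment is the quantity that the utility monitors.

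Nor does a high count cast doubt on what the colonies are. With only one organism introduced, 20,000 CFU/L simply means plenty of M. gordonae. That concentration gives 20 colonies from 1 mL and 200 from 10 mL, so the planned volume series can supply a readable membrane.

I will count the colonies on the treated, uncrowded membranes directly as mycobacteria and divide by the litres of original water filtered, giving one CFU/L value per loop. I will then compare the six log values for PEX with the six for steel and rank them by geometric mean, reporting the ratio and its confidence interval. A glance at colony appearance while counting is enough as a routine purity check. I am confident that these counts can be used as they stand.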